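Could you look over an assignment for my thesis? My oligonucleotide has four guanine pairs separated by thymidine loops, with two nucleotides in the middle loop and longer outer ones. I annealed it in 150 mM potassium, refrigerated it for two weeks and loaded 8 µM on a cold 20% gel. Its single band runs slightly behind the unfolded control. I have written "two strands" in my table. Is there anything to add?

Bands like yours arise in two ways. Several strands may associate, or one strand may fold into a chair with anticlockwise lateral loops, whose topology alone slows it that much. Your short middle loop makes the chair plausible, although that pattern has little confirmed support. Change the entry to "unassigned" and work through this plan.

1. Follow heating and cooling at 295 nm and 0.2°C per minute, near 8 µM. Separated curves point to multiple strands. Matching curves favour one but are inconclusive alone.
2. Examine imino NMR shifts. Two-tetrad monomers have several of their eight peaks above 12.0 ppm. Multimers lie mainly below 11.7 ppm, and symmetric dimers also give eight.
3. Move the sample into D2O. Immediate loss of every imino signal fits a monomer, while overnight survivors indicate a multimer's buried tetrads.
4. Make separate tenfold dilutions of DNA and potassium. Peaks whose share rises belong to monomers.

A dimer detected at 400 µM need not explain a band loaded at 8 µM, so give the concentration beside each conclusion. Naming the fold will require two-dimensional NMR.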